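A mouse brain with loose amyloid plaques can top a ranking of soluble aggregates after a moderate spin, yet come last after ultracentrifugation. Grinding probably breaks those plaques into fragments that only the harder spin sends into the discarded pellet.

A retina dissected for mounting loses some of its edge, where cells are sparse. Even perfect counting then gives too few cells in total and too many per unit area. In both cases, preparation removes a particular part of what is being measured.

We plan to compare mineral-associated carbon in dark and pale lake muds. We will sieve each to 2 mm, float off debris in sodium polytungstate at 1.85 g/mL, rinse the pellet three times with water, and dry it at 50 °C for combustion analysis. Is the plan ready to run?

Not all of the material reaches the instrument. Whenever a discard depends on how things settle or where they sit, totals fall and the remainder can misrepresent the whole.

| Part | Brain | Retina | Mud |
|---|---|---|---|
| Step | Hard spin | Trimming | Rinsing |
| Loss | Large aggregates | Edge cells | Possibly mobilised carbon |
| Risk | Reversed ranking | Inflated density | Understated carbon, especially in richer mud |

In topsoil, three washes after a sodium-based liquid cost roughly a tenth of total carbon, probably because sodium-loaded particles disperse and organic matter dissolves as the salt thins. For lake mud this is a suspicion, so change the plan and test it. Unlike dissection, rinsing can simply be omitted.

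Confirm that the reagent powder contains negligible C and N. Aspirate the liquid, dry the pellet unwashed, and weigh and grind it with its salt. Multiply its carbon concentration by that salt-inclusive mass, then divide by starting dry mass. Rinse one spare pellet of each mud and measure carbon in the washings, which should show whether your muds behave like soil.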